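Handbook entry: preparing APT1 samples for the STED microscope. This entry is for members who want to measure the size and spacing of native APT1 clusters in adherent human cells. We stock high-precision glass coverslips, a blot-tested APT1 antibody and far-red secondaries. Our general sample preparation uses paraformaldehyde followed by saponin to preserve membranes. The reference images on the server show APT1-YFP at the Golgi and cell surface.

1. Set those references aside. The fluorescent tag appears to produce that distribution, while native APT1 is mostly mitochondrial.
2. Fix for 20 minutes at 37°C in 3% paraformaldehyde, then neutralize leftover aldehyde with 50 mM ammonium chloride for 10 minutes. Follow each with three PBS washes.
3. Omit saponin. Soak for 30 minutes in 5% SDS, 10 mM Tris base, 1 mM EDTA, pH 9.0, then heat submerged at 95°C for 5 minutes. This matters most, because mild detergents can leave endogenous APT1 invisible, probably through epitope masking.
4. Cool and wash at least three times, since residual SDS damages antibodies.
5. Block overnight in 0.5% BSA to limit background. Give each antibody 30 minutes and three washes.
6. Before booking STED time, test this against 0.1% Triton (5 minutes) on wild-type and knockout cells, since outcomes elsewhere are inconsistent. Keep whichever gives APT1-dependent staining.
7. Inspect TOM20 and GM130 co-stains, because denaturation may distort fine structure. It may also extract protein, so a dim cytosol does not exclude APT1 there.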